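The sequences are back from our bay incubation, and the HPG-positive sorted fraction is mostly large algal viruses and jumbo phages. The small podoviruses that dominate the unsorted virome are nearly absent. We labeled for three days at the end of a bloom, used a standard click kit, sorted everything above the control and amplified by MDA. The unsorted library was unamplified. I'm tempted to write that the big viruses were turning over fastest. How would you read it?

I'd read it first as a size bias in detection, and I wouldn't claim faster turnover yet. Your workflow could produce this pattern even if the podoviruses were being made just as fast.

1. Sorting favors big particles. They carry more protein, hence more HPG, and more DNA to trigger on, so new podoviruses may never clear the gate after a kit's usual 30-minute click. Test this with small and large cultured phages grown with HPG, such as T7 and T4. If the small one is missed, try a six-hour click with dilute dye and better dye cleanup, which can brighten virions and lower background while leaving DNA amplifiable. Use 0.1 µM AF647 picolyl azide, 0.5 mM copper sulfate, 2.5 mM THPTA, and 25 mM each of aminoguanidine and fresh ascorbate, bubbling the solutions with argon to preserve Cu(I). The gain may vary, so compare separation and contig recovery against 30 minutes, with matched no-HPG controls.
2. The libraries aren't comparable. MDA is very uneven at low input, and large genomes contribute more reads per particle. Copper and ascorbate can also damage DNA, especially with oxygen present, which can skew recovery. Dilute unsorted material to the same input, amplify it with and without clicking, and compare coverage normalized for genome length.
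3. The biology may be real but specific to that moment. Algal viruses often surge as a bloom collapses, while podoviruses could predate the labeling or come from hosts that take up little HPG. A three-day endpoint mixes production, decay and uptake, so it doesn't give a rate.

The most useful next experiment is to sort all virus-sized DNA-positive events, the HPG-negative fraction and the positives from one clicked sample. Use equal event numbers and identical, replicated MDA, with a sheath blank. If podoviruses vanish from the total sort too, the workflow is losing them. If they appear in the total and negative fractions only, they are either unlabeled or too dim, and the small phage control helps distinguish those. With little material left, qPCR for a few representatives in any unamplified sorted DNA is a good fallback.

For now, you could write: "Large algal viruses and jumbo phages dominated the HPG-positive library, consistent with their production during the incubation, although size-dependent detection and amplification bias preclude comparing turnover among groups." A turnover claim would need a time course with absolute abundances.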